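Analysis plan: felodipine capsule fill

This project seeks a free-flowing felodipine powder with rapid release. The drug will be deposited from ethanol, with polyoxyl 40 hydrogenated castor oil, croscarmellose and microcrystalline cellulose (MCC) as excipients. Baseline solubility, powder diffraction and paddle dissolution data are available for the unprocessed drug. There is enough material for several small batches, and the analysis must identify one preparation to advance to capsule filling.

**Primary endpoint.** Preparations will be ranked by percentage dissolved at ten minutes. Solubility and drug crystallinity will be descriptive only, since favourable values do not ensure rapid release.

**Main comparison.** Timing of MCC addition will be settled first. Drying MCC with the drug solution can raise or lower the release rate relative to dry mixing. Any penalty can approach twofold and persist at higher surfactant levels, so screening surfactant within a single all-in-one process could miss the best product.

**Procedure.**

1. For the lead candidate, we will dissolve one part felodipine and 0.5 parts surfactant in minimal ethanol and knead with 2.5 parts croscarmellose only.
2. We will dry the mass at 40 °C for 24 hours and retain the 0.3–0.85 mm fraction.
3. We will add dry MCC until Carr's index reaches about 20% or less, calculated as 100 × (tapped density − bulk density) / tapped density.
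4. We will make two controls. One will have the same composition and sieve fraction, with MCC incorporated before drying. The other will be a dry blend.
5. We will test equal doses in triplicate, using paddles at 50 rpm and one common medium, and report means and standard deviations.
6. The fastest route will advance, with surfactant then selected within 0.25–0.75 parts by early dissolution.

**Exploratory work.** If batches of similar solubility release at different rates, electron microscopy will be used to seek matrix-like aggregates. Cellulose crystallinity will be estimated from copper-radiation diffraction intensities at 22.5° and 18° 2θ as 100 × (I22.5 − I18) / I22.5. Neither observation would establish cause.

**Limits.** The lead process rests on ezetimibe alone, and experience across laboratories is inconsistent. We will recheck the ranking if the medium, filler, MCC level or granule size changes. No proportional gain in vivo will be assumed.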